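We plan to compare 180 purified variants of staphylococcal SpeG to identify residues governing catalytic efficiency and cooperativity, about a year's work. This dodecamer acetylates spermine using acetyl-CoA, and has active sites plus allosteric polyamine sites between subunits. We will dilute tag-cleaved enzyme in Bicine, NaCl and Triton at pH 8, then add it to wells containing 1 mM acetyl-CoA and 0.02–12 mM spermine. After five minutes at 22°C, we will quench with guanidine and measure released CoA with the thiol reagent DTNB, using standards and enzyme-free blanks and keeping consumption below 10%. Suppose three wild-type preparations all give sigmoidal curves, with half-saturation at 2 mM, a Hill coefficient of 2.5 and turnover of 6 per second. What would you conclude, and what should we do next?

A Hill coefficient of 2.5 is plausible for a dodecamer with allosteric sites, and three preparations show that it is reproducible. They would, however, reproduce an artefact of the protocol equally well.

Chemical release of CoA at high spermine could bend the curve, but enzyme-free blanks cover that. Substrate exhaustion is excluded by the consumption limit, and losses to plastic are implausible at millimolar concentrations. Acetyl-CoA could bind some cationic spermine and suppress the foot of the curve. Yet even tight one-to-one binding by 1 mM would give a midpoint slope of only about two, and association in salt should be far weaker, so this is unlikely to be the main cause.

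The remaining assumption is that product at five minutes measures a steady rate. The enzyme is diluted without spermine and first meets it when the clock starts. Since polyamine binds between subunits, it could drive slow assembly or a slow switch to the active form. Wells with little spermine would then spend much of the incubation in a lag, while those with plenty would start promptly. The endpoints would be sigmoidal even if the final rates were not. Spermine protecting diluted enzyme from decay could do the same. Low consumption does not establish linearity, and no standard or blank would reveal either process.

This is a risk, not a demonstrated fault, but it bears on the whole year. Interface variants that merely activate more slowly or dissociate more readily would be scored as changing cooperativity or catalytic efficiency. For now, 2 mM, 2.5 and 6 per second are apparent values for this five-minute protocol.

Before screening, run quenched wild-type time courses from about fifteen seconds to fifteen minutes, at spermine concentrations below, near and above half-saturation. Compare the present start with enzyme preincubated at each spermine concentration and started with acetyl-CoA. If both give matching straight lines through the origin, proceed as planned. If they curve or disagree, base the variant comparison on steady slopes after preincubation, and refit the cooperativity from those.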